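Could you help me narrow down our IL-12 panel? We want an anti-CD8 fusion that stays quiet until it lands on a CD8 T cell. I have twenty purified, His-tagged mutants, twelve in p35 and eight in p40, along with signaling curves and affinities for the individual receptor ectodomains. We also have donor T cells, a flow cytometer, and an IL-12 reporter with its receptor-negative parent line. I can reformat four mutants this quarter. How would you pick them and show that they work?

First, find out which mutants have lost binding to whole cells expressing both IL-12Rβ1 and IL-12Rβ2. Those are the ones an antibody is best placed to help. Your existing data cannot reliably separate a mutant that fails to land from one that lands and fails to signal. The latter already has an anchor, probably through p40 and IL-12Rβ1, so a second one offers little.

1. Run anti-His flow staining on the reporter with unfused mutants and wild type. Begin at 10 pM to 1 µM and adjust to reach a wild-type plateau. Subtract the parent line's signal, then verify the pattern on activated donor cells.
2. Give your four slots to mutants with severely impaired cell binding and some signaling at the top concentrations. Examine the p40 group first. Move weak agonists with normal staining down the list, however poor their ectodomain affinity. Those affinities only locate the defect.
3. Pair each anti-CD8 fusion with an otherwise identical irrelevant-antibody fusion. Test both on reporters with and without CD8, over dilutions wide enough to include wild-type and untargeted mutant EC50s. Rank by EC50(irrelevant fusion) / EC50(anti-CD8 fusion).
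4. Require that advantage to disappear on CD8-negative reporters and to fade with increasing free blocking antibody.
5. Show that the fusion acts on the cell it binds. Combine equal numbers of dyed CD8-positive and undyed CD8-knockout activated T cells, stimulate for 30 minutes, and stain phospho-STAT4. Only dyed cells should respond more to the targeted fusion than to its control.
6. Use saturating antibodies and calibration beads to quantify CD8 and both receptor chains. Reporters may overexpress them, so compare the antigen-to-receptor ratio with that on tumor-infiltrating T cells.

Support for this approach is narrow and comes from PD-1 targeting, and the capture explanation remains an inference. Milder p35 mutations could behave differently, so step 3 has the final say.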